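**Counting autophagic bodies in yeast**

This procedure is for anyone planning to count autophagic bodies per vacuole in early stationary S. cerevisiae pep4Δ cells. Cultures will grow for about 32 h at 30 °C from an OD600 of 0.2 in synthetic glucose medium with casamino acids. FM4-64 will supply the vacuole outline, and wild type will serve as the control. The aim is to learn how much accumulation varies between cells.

Establish that the red outline is the vacuole before counting anything within it. Under these conditions pep4Δ labels later than wild type, and many cells still have dye in the plasma membrane and in puncta 3 h after washing. A surface ring around red dots could be misread as a vacuole containing bodies.

1. **Choose the staining medium.** Consider cell-free spent medium from the same culture for the pulse, washes and chase. Fresh medium refeeds the cells and has been reported to inhibit movement of at least one vacuolar membrane protein into the lumen. The timing below has yet to be verified in spent medium, so use step 3 to confirm it.

2. **Pulse for 5 min with 2 µM FM4-64, wash, and chase for 3 h.** This is a serviceable starting recipe. Reserve the 0.5 h chase for log phase, since delivery is reportedly much slower in early stationary cells.

3. **Score the labelling in mutant and age-matched wild type.** This step matters most, because a good control does not vouch for the mutant. Count cells with clean vacuolar rims and cells with surface or punctate signal. Retain 3 h if almost all are clean.

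4. **If many are not, try 5 h.** Extra time is not a proven fix, so make it routine only if more cells label cleanly.

5. **Stagger pulses when chases differ.** Start a 5 h sample 2 h before a 3 h sample, so that neither culture has had longer to accumulate bodies at imaging.

6. **If labelling remains incomplete, assess viability and report the fraction affected.** Such cells could be stalled or dying, and silently omitting them could distort the distribution.

7. **Select the counting boundary.** Use the dye rim for cleanly labelled strains. For all others, count bodies within vacuoles located by transmitted light or a validated independent marker.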